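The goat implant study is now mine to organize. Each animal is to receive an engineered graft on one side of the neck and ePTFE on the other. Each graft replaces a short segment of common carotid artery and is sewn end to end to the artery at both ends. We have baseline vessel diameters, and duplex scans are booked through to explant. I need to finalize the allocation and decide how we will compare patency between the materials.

The standard design pairs the materials within each goat, and its weakness appears when both grafts empty into the jugular veins. Either material can then narrow the venous outflow, leaving no healthy jugular and risking brain edema within a month or so. For that operation I would prefer a single graft per animal.

Our grafts, however, run from artery to artery. There is no venous anastomosis, and both jugulars stay as they are. The cause of that drainage problem is absent, so I will keep the paired design, which saves goats and controls for differences between them.

First, I will randomize which side gets the engineered graft, balancing left and right, and use the baseline diameters to match graft size to artery.

Second, I will calculate the number of goats for a paired comparison from the smallest patency difference we care about. Our ordinary allowance for surgical losses will do, with nothing extra for jugular stenosis.

Third, I will agree on routine postoperative care and humane endpoints with the veterinarian, including the neurological checks appropriate to any carotid surgery.

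Fourth, we will keep the booked duplex scans, recording flow and narrowing in each graft and at both of its anastomoses.

Fifth, at explant we will section the middle and both ends of each graft to distinguish thrombus from neointimal growth. Any goat that dies early will have a necropsy.

Finally, I will account for every implant and analyze the outcomes as pairs, using an exact McNemar test for open versus closed at the final time point.

Even for jugular shunts, findings on the drainage hazard are inconsistent across labs, and I would check it by scanning the veins of a first cohort if we ever adopted that model. The present study can go ahead on both sides as proposed.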